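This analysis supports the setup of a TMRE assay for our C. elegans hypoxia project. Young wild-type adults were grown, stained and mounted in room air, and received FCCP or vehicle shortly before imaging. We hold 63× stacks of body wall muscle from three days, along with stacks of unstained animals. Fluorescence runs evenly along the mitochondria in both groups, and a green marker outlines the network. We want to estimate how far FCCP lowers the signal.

We will measure TMRE over the entire mitochondrial mask, drawn from the green marker so that mitochondria that have lost dye still count. A threshold on TMRE itself would discard the dimmest mitochondria and understate the response.

Extra masking becomes necessary after severe hypoxia, when mitochondrial protein aggregates form and take up TMRE as bright puncta that can conceal depolarization. These animals stayed in room air, where such puncta are rare, and their staining is even. The ordinary measurement therefore applies, with no spot exclusion.

1. We will confirm that the stacks are unsaturated and that laser power, gain and exposure match between groups.
2. We will estimate a constant background from the matched unstained animals and subtract it from each TMRE image.
3. We will select individual in-focus slices through the muscle. Maximum projections will not be used for intensity, because they favor the brightest pixels.
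4. We will segment the green channel with one permissive setting and inspect the overlays, with treatment labels hidden, to confirm that faint mitochondria are included and gut fluorescence is left out.
5. We will take the median TMRE intensity within the full mask, giving one value for each worm.
6. We will divide each value by the average of the vehicle-treated worms imaged on the same day.
7. We will report the difference between FCCP and vehicle with a confidence interval, treating the worm as the unit of measurement and accounting for imaging day.

A fall toward background will be read as loss of membrane potential and as evidence that the assay responds properly. If the fall is weak, we will check FCCP delivery and dye loading before using the assay further.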